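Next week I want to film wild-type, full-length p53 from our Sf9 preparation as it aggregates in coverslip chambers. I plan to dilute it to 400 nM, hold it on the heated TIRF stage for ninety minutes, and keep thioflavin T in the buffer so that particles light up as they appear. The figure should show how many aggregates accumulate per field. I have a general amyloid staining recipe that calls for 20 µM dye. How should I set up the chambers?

I should film with 1 µM ThT. With dilute, full-length p53 from insect cells, having 10 or 20 µM in the reaction lowers the aggregation detected, so the staining recipe would leave me reporting too little. At 1 µM, individual aggregates are visible and their formation is not significantly changed. That dose works from 100 nM to 1 µM protein, which covers my 400 nM.

The extra dye might interfere with growth, or it might conceal particles through background or quenching. I don't have to settle that to pick the dose, but I can confirm my setup and examine the recipe in one session.

First, I'll split one protein dilution among three chambers containing no ThT, 1 µM and 20 µM. Each gets the same amount of dye solvent, and all stay at pH 7.2 and 37°C for ninety minutes.

Next, I'll image the two dyed chambers as they are. I need those pictures to tell whether anything reappears later.

Then I'll wash the glass-bound material identically in all three, restain with 1 µM ThT, and image promptly with fixed settings. The chamber that had no dye during growth is my reference, and its aggregates must be clearly visible before I compare anything with it.

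Finally, I'll compare counts. If a chamber grown with dye still falls below the reference, that points to real inhibition. If the 20 µM chamber first looked poorer than the 1 µM chamber but now equals the reference, that points to a detection problem. A chamber that was easy to read from the start and also equals the reference has an acceptable dose for that endpoint.

I'll make a 100 µM working stock and dilute it a hundredfold into the reactions for the movies.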